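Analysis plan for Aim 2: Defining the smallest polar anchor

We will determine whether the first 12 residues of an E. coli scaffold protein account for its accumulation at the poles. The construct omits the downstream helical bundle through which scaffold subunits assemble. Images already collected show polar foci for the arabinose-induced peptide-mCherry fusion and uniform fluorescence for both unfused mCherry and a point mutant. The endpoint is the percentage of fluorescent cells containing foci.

The customary analysis would infer sufficiency from these controls, but limited evidence suggests that mCherry self-association can replace a deleted assembly domain while leaving both controls diffuse. We will therefore compare the peptide on monomeric superfolder GFP (lysine 206) with two dimerizing variants (alanine 206 or N149Y), matching linker, tagged end and intact protein level. Localization of the monomeric fusion will mean that no added dimerizer is needed. If only the dimerizing fusions localize and free tags remain diffuse, we will report "sufficient when dimerized." Foci exclusive to mCherry will be reported as unexplained tag dependence.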